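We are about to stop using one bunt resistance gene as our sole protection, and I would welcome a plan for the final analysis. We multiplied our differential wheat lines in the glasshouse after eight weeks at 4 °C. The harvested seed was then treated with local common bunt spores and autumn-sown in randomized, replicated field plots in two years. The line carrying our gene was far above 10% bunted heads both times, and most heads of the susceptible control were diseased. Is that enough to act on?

It is enough. I would hesitate if the plants being scored had gone through that long chill and glasshouse growth after inoculation, since this can make a field-effective gene look defeated. In your case, only the uninoculated mother plants had that treatment. Their offspring met the fungus in autumn field soil, which is where the 10% rule belongs.

Finish the analysis in the ordinary way:

1. Express heads with any bunted spikelet as a percentage of all heads in each plot.
2. Tabulate line means by year alongside the controls. Your susceptible control clears the roughly 50% needed to trust other lines' passes.
3. Record your gene as overcome, because its line clearly exceeded the limit twice.
4. Choose replacements among genes that stayed at or below 10% in both years, preferably combining more than one.
5. Return any marginal or inconsistent candidates to the nursery.

No adjustment for the seed's history is called for. Go ahead with the change, bearing in mind that the gene could still work against bunt populations from other regions.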